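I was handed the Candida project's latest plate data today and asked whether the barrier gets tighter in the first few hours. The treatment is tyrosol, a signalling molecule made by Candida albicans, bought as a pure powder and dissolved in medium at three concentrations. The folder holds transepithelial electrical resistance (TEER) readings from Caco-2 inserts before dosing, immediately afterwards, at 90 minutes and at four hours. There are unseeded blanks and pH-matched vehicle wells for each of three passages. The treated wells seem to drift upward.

The tyrosol came out of a reagent bottle, which means these inserts never held any yeast. That decides how I read the curves. With live yeast on Caco-2 cells, I would distrust a rise during the first six hours or so, because it appears with benign and harmful species and can cover up junction damage. The suspected cause is a growing deposit of yeast, though that has not been proved. I would then need dye flux to answer the question. A dissolved compound leaves no such deposit, so I will analyse TEER as I normally do.

First, I will check the readings before dosing against our acceptance limit and exclude any monolayer that had already failed. I will also check the bench record for consistent measurement temperature, since cooling raises resistance.

Second, I will take the blank off each value and multiply by the insert area.

Third, I will divide each insert's later values by its value immediately after dosing and multiply by 100. I will use 90 minutes as the main comparison and four hours to see whether any effect lasts.

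Fourth, I will compare those percentages with the vehicle wells from the same passage. This is where the answer lies, because an upward drift shared by the vehicle wells tells me nothing about tyrosol.

Finally, I will plot the difference from vehicle against concentration, with confidence intervals, treating passages as the independent replicates.

If the increase reliably exceeds vehicle, I will write that tyrosol tightened the monolayers' barrier to ions at those concentrations. Otherwise, I will report that no tightening was detected. Either statement will concern the compound alone, and the data already in the folder are the right kind to support it.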